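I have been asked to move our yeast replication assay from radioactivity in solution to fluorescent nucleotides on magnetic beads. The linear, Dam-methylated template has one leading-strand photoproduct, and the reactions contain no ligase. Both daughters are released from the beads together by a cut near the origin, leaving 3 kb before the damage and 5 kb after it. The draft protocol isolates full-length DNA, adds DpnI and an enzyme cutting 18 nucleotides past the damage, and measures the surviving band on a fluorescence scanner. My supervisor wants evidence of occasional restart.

What would make that band glow? Gapped leading-strand daughters would, but lagging-strand daughters can also escape such a close cut. Changing the label and adding beads does nothing to remove them.

I could check that survivors are cleavable a kilobase downstream, but the contaminants would pass that too. I need to see the strands inside the band.

Restart gaps can run past 85 nucleotides, so I have room to cut farther out. I'll keep the first site and add two different ones near 50 and 85. I'll digest aliquots with DpnI and one, two or three enzymes, run a native gel, and follow with a denaturing dimension before scanning.

I want a 3 kb stalled strand together with a restart strand somewhat under 5 kb. I'll take the narrowest window that keeps those and clears the short Okazaki fragments. Both long strands should vanish if I use undamaged DNA or omit an essential firing factor.

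The spacing has only qualitative support from one system, so my three digests must settle it. I'll lose shorter gaps and must call the result a minimum.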